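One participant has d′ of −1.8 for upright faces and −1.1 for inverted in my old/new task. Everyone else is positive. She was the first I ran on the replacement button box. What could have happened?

Her old and new responses were almost certainly swapped. Guessing gives d′ near zero, whereas reversing the responses flips its sign, and +1.8 upright and +1.1 inverted would be an ordinary inversion effect.

- Most likely, the replacement box sends different codes, is wired differently or was turned around. Run a few trials with her version of the script, press the button she was told meant "old", and see what gets logged. If later participants were fine on that box, check whether anything was moved or changed after her session.
- She may have reversed the buttons herself, especially if the new box was unlabelled. Look at her practice trials, or ask what she remembers.
- If you counterbalance the mapping, she may have been scored under the wrong one. Compare her condition code with your session notes.

Also calculate d′ by block. If it is negative throughout and you can confirm the swap, recode her responses in the analysis script, recompute both d′ and criterion, and report the correction. If the sign changes midway or you can't establish the cause, follow your exclusion rules and show the results with and without her.

A logged "press OLD, now press NEW" check at the start of each session will catch this in future.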